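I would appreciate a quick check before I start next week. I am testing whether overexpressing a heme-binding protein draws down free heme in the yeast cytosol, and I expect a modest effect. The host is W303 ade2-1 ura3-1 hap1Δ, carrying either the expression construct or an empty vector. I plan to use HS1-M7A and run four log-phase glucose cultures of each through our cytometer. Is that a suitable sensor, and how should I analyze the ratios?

Yes, M7A suits this experiment. It becomes a poor reporter of decreases when Hap1 is functional, because free heme is then low enough to leave it almost empty. Your host carries hap1Δ, so that concern does not apply, even though the background is W303. Expect M7A to be roughly 25-60% occupied, with room to move either way. HS1 would be close to saturation and could miss a modest fall.

Calibrate each of your two strains in the usual way. Take R_empty from heme-depleted cells and R_full from cells that you have permeabilized and saturated with hemin. Convert each culture's eGFP/mKATE2 ratio, R, to occupancy as (R − R_empty)/(R_full − R_empty). The empty-vector cultures will give you your actual baseline and its scatter.

Then compare the four overexpression cultures with the four controls. Occupancy that is lower by more than replicate variation supports a drawdown of free heme. Report it as percent occupancy, and run a separate total heme assay if you also want to describe the cells' overall heme content.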